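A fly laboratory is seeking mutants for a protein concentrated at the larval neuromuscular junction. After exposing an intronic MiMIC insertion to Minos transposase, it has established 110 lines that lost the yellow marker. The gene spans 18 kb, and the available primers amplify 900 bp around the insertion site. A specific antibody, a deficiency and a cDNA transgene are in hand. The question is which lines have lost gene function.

Start with how each observation arises. Marker loss means that the element has left or been damaged. Band size reflects the distance between two primers, here covering a twentieth of the gene, and a change of a few bases is hard to see even there. Protein abundance depends on the whole locus, including regulatory sequence in introns. It follows that complete excision, intact exons and a normal band are all compatible with absent protein. Only one characterized allele documents this, so the frequency is unknown, but measuring protein in every line first will expose such cases.

Next consider the image. Intensity at the junction is the sum of background, nonspecific staining and specific staining. In an unsaturated image, subtracting background from mean junction intensity gives S. Subtracting a null's S removes the nonspecific part, and scaling to the control gives:

Residual signal = (S_line − S_null)/(S_control − S_null).

This requires a validated antibody, so first confirm that signal disappears in a known null or homozygous deficiency embryos. Then stain all 110 lines, as homozygotes or over the deficiency, together with both controls. Derive cutoffs from the spread among control animals. Retain reproducibly low lines whatever their bands, and release normal ones lacking other evidence of damage.

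Low signal could originate in another gene. Therefore cross candidates to the deficiency and any independent null, scoring staining and quantitative phenotypes against the corresponding heterozygotes. Retain those that fail to complement, and test cDNA rescue.

The lesion could lie anywhere, so sequence the full locus with its introns. Strains carry polymorphisms, so compare against the parental chromosome and a precise excision with verified normal protein and phenotype. Check small noncoding changes for conservation across Drosophila, and keep confirmed alleles regardless.

None of this proves a particular change causal, excludes a hidden rearrangement or separates nulls from strong hypomorphs, so key results need an independent allele. Inactive proteins retaining the epitope and isoforms lacking it escape the assay. With a poor antibody, or when a coding deletion is required, begin with PCR instead.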